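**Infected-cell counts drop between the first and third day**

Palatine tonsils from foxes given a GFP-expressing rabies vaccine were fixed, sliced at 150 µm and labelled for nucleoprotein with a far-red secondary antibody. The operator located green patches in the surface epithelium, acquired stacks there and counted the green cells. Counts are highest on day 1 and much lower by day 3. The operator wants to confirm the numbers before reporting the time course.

**Possible cause:** GFP tracks nucleoprotein on day 1, but later it can be undetectable in cells full of antigen. Green counts then fall even if infected cells remain.

**Remedy:** Rescan whole slices in far-red, since the existing stacks may miss foci. Score nucleated cells as infected whenever cytoplasmic nucleoprotein exceeds unvaccinated and secondary-only backgrounds. Enter GFP in a separate column, and recalculate density over everything surveyed.

**Check:** This effect has not been quantified, so compare both curves. Steady nucleoprotein counts alongside falling green counts point to reporter loss.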